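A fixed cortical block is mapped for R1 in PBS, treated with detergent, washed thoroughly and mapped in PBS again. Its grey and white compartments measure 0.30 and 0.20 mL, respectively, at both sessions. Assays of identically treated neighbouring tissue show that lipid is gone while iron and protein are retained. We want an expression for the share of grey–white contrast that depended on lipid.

Model each tissue's rate as R = R(medium) + (L + N)/V, where L and N represent total lipid and non-lipid contributions and V is volume. Extraction removes L. When it also enlarges V, as SDS clearing can by up to threefold, N is diluted, and the block needs rescanning after shrinkage in 47.5% thiodiethanol.

Here both volumes are unchanged, so N/V cancels between sessions, as does the medium's rate. Only L/V is lost. With C = R(white) − R(grey), the ordinary expression, 1 − C(after)/C(before), therefore estimates the lipid-dependent share.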